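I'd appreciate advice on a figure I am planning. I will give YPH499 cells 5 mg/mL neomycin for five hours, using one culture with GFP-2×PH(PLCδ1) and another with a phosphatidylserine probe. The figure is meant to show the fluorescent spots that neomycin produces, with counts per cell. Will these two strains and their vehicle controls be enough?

Yes, they will. You would need cells with partly depleted PIP2 if you were judging a compound by loss of membrane labeling, since neomycin leaves the PIP2 probe in place in normal yeast. Your endpoint is spots, and those appear in ordinary cells with both probes.

Collect z-stacks of treated and vehicle cultures, holding the settings constant for each probe, and count spots blind using a fixed threshold. Describe them as apparently membrane-associated, without claiming that they demonstrate sequestration. Go ahead with the strains you have.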